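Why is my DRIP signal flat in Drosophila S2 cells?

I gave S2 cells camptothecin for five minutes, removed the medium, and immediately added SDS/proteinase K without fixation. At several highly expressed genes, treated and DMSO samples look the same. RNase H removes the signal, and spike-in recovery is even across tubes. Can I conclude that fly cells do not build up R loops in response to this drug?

Not yet, because your harvest could have erased an increase. Camptothecin stalls topoisomerase I after it has cut one DNA strand. Detergent kills the stalled enzyme and leaves the cut open, which probably allows adjacent R loops to come apart while you purify the DNA. Your DMSO cells carry few of these cuts, so treating both groups alike does not even out the loss. Your controls would miss it too: RNase H tests the identity of what survived, and the spike-in tracks the pull-down.

Repeat the pulse, take off the drug, and wash with PBS. **Leave the cells in fresh medium for 15 minutes before adding SDS**, so the enzyme can rejoin the strand. Use their normal growth temperature, and give the DMSO cells the same interval. Divide each gene's percent input by the spike-in's, then divide treated by DMSO.

Support for this timing is limited to certain loci in human cancer lines, so keep some immediately lysed wells for comparison. A gain that appears only after recovery suggests extraction loss. R-ChIP on cells crosslinked as the pulse ends can confirm that it was already there.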